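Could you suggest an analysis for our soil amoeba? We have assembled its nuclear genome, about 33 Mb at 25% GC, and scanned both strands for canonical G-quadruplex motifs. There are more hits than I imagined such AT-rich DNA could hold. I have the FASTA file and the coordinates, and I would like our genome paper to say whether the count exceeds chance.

Base the claim on a null that keeps local composition. In AT-rich genomes, motifs often sit in G-rich patches a kilobase or more long. Whole-genome shuffling erases those patches and sets the expectation too low.

Shuffle each non-overlapping 1-kb window, preserving dinucleotides, then rejoin the windows in order and rescan both strands. Do this 1,000 times and calculate p = (1 + shuffles reaching your count)/1,001. Run whole-contig shuffles for comparison and 200-bp windows for sensitivity. An excess seen only against whole-contig shuffles is one the motifs share with their surroundings.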